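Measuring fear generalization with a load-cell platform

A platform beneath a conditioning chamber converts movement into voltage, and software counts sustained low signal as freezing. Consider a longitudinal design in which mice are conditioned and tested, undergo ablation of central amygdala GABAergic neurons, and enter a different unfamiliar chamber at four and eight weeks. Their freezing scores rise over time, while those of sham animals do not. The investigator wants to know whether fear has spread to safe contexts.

A load cell reports stillness without revealing its cause. Chronic loss of these inhibitory neurons can produce epilepsy over the same one to two months, so seizure-related arrest and postictal suppression may both be counted as freezing. Using each mouse as its own control does not help, because epilepsy develops after the baseline. New chambers may themselves provoke seizures, although the evidence for this is observational.

The remedy is to record EEG and video on the platform's clock. Monitor both groups for several days in their home cages and, above all, during transfer and chamber exposure. Set thresholds from baseline and sham EEG, then examine every scored bout for spikes or a preceding large discharge followed by flattening. Report seizure incidence at each time point. Alongside total freezing, calculate freezing outside affected periods divided by session time outside those periods, with each period running from seizure onset to EEG recovery.

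Even this corrected score can carry effects of chronic epilepsy, and brief surface recordings can miss sporadic or deep seizures. Without EEG, the rise should be reported as an ablation effect that may involve seizures.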